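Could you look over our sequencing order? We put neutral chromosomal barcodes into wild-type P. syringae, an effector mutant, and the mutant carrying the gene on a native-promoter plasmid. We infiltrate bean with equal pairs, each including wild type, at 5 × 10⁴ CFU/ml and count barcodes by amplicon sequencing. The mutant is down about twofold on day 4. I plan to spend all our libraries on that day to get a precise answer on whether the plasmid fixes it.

Spread those libraries across days 4, 7 and 14, and commit to day 14 as the main test. A plasmid can correct a small defect long after that defect becomes measurable, even with the gene's own promoter. Extra reads on day 4 cannot reveal rescue that only emerges well into the plateau.

Run both pairings at every date, with three or more replicates in each of three experiments. Sequence the inocula too, then calculate CI = (test/wild-type reads in the leaf) ÷ (test/wild-type reads in the inoculum).

Compare log CIs within each day. If the plasmid strain exceeds the mutant but its CI stays under 1, rescue is partial. If it exceeds the mutant and has a tight confidence interval around 1, the result fits full rescue. Either claim requires that the mutant is still behind.

Add an empty-vector pairing, and plate some extract to check plasmid retention and live-cell ratios, since dead cells also contribute DNA. Two weeks is only a starting point, drawn from very few effectors, so confirm with viable counts that your harvests span the plateau.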